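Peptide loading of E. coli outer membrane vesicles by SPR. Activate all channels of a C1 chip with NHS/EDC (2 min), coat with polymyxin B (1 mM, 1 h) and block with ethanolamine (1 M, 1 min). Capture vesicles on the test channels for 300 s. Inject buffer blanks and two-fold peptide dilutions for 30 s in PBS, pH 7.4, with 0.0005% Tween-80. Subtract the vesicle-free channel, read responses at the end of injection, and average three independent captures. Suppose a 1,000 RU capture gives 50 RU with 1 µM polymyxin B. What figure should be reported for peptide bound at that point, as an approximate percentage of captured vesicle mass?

The reference channel has more exposed coating than the vesicle channels, so peptide sticking there could cause over-subtraction. However, C1 has no dextran matrix, and coupling polymyxin B and ethanolamine replaces much of its negative charge with a cationic or neutral surface that offers free polymyxin B little attraction. Physiological salt and Tween further limit adsorption. Shifting the result by even one percentage point would require a 10 RU mismatch between channels, which is unlikely at 1 µM.

SPR response is approximately proportional to mass, so loading is 50/1,000 × 100. Report bound polymyxin B as about 5% of captured vesicle mass at 1 µM, measured at the end of the 30 s injection.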